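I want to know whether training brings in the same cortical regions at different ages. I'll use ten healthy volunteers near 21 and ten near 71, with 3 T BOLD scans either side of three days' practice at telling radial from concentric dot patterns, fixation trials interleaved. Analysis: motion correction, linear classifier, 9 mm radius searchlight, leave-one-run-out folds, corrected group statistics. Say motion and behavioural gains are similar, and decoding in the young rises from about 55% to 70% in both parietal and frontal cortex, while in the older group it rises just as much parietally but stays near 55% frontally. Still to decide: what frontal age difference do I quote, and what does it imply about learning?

I'm comparing brains that differ in their blood vessels as well as their neurons, so I first wonder whether older frontal cortex could learn just as much but show it poorly in BOLD. Subtracting the pre-training scan wouldn't cancel that, because weak vascular responses would shrink the gain too. Nor does the parietal result fully calibrate it, since vascular ageing can vary by region.

How large would the loss have to be? Accuracies of 55% and 70% correspond to pattern separations, in d′, of roughly 0.25 and 1.05. If older frontal cortex had the same neural change but a quarter less contrast relative to noise, I'd still expect about 65% after training. Holding it to 57% would require losing roughly two thirds of that contrast, while parietal cortex lost almost none. That is much more severe and selective than I'd expect in healthy volunteers. Vascular ageing could trim the gain, but it is unlikely to erase it. The fixation trials also let me check for robust frontal task responses in the older group.

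I also wonder whether a fixed 9 mm searchlight samples less grey matter in older brains. It probably does, but modest thinning should again weaken a gain of this size without abolishing it, and the same searchlight detects the full parietal improvement. Similar motion and behavioural gains remove two other obvious explanations.

I'd quote a frontal training gain about 15 percentage points larger in the young, roughly 15 versus zero, with the confidence interval from the direct age-by-session comparison. The likeliest reading is that training strengthens task-related pattern information in parietal cortex at both ages, but detectably in frontal cortex only in the young. Older adults thus achieve similar learning with a partly different cortical pattern, although this doesn't show that their frontal cortex is uninvolved.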